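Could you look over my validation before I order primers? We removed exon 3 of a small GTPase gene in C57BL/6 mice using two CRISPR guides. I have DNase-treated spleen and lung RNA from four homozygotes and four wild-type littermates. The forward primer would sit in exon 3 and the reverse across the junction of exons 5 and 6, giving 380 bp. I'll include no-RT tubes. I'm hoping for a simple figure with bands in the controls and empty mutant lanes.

Before ordering, run the full spliced mRNA through BLAT or BLAST against the reference and alternative mouse assemblies. Look for intronless matches, even inside other genes' introns. These are retrocopies, and a recent one can carry both exon 3 and your junction. If it is transcribed, a perfect knockout will still give 380 bp. Your no-RT tubes will stay clean, since the template really is RNA.

If you find a matching copy, I would proceed this way.

1. Align it with your gene and choose an amplicon containing a restriction site unique to the parent.
2. Run cut and uncut products from both genotypes, with pure parental product to show that digestion finishes.
3. Build your figure around the fragments, which should appear in wild types and vanish in mutants. Uncut material may persist in both.
4. Clone any mutant product, sequence several clones and match their variants to genomic loci.

If no transcribed copy fits your primers, expect empty lanes. In either case, add primers flanking exon 3 to look for transcripts that skip it.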